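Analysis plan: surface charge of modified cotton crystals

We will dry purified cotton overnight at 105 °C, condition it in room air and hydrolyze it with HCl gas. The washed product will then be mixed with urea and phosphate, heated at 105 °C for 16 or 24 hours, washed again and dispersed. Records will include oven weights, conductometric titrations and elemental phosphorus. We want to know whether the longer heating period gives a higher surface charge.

The urea is added only after the gas treatment is over. That order matters because cellulose carrying residues from an unfinished urea and phosphate cure turns irreversibly black as soon as it meets HCl gas. Had the cure come first, with no wash afterward, we would have heated until mass loss ended, roughly two to three days. Here the gas contacts only clean cotton, so both heating periods will stand as planned.

For each preparation, we will displace ammonium from the already washed product with 1 M aqueous HCl, rinse to below 50 µS/cm, disperse and titrate. Charge will be calculated as millimoles of base consumed by phosphate groups per kilogram of dry sample. We will check it against elemental phosphorus, since endpoints become indistinct at high charge.

We will report the difference in mean charge between heating periods with a 95% confidence interval, treating independently heated batches as replicates. Oven weights will be reported descriptively. A batch that is still losing mass at its scheduled removal will remain in the analysis.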